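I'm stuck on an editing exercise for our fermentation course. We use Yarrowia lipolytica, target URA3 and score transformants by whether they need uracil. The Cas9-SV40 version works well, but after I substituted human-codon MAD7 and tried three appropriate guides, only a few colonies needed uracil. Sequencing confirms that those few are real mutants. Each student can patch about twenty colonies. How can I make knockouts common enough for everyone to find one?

Most people would order a host-optimized gene next, but that leaves the borrowed SV40 nuclear localization signal unexamined. In another yeast, Komagataella phaffii, recoding MAD7 for the host can make matters worse, whereas replacing SV40 with the native Set7 signal can lift editing around tenfold. That ranking has little replication behind it and may not transfer, so test it in Yarrowia.

Keep your present gene and make versions ending in a single Set7 signal or a candidate Yarrowia signal, retaining SV40 as the reference. If possible, repeat all three with another coding sequence, since the two choices affect each other. Use your best guide and the same promoter everywhere.

Patch 40–70 random transformants per version with and without uracil. Count total colonies too, because a sharp fall may indicate toxicity. Repeat the winner and verify frameshifts.

For a 95% chance of success at frequency p, each student needs ln(0.05)/ln(1−p) colonies. Twenty will suffice at about 14%, but aim higher so that the whole class succeeds. Recheck efficiency whenever you change targets.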